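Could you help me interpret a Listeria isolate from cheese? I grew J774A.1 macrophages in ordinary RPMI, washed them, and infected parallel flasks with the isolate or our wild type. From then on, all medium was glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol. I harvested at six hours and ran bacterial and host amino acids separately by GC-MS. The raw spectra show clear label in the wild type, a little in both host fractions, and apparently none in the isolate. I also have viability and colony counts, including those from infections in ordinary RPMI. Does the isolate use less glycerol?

Your medium contained no glucose from infection onwards, so the straightforward reading is reasonable. Blank bacterial spectra can mislead when glucose accompanies labelled glycerol in these macrophages, because even 2.5 mM can leave both partners unlabelled. You washed the glucose away, and your labelled host fractions and wild type show that the tracer arrived. Keep your medium and proceed with the usual analysis.

1. Check your viability and colony counts against the infections in ordinary RPMI. An isolate that barely grew would make little labelled protein whatever it could consume.
2. Integrate the mass peaks for alanine, aspartate and glutamate in every fraction. Make sure the isolate gave enough signal for labelled molecules to be detectable.
3. Correct each distribution for natural isotope abundance.
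4. Calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i labelled carbons and n is the number of amino acid carbons in the fragment.
5. Compare each strain with its own host fraction. Bacterial enrichment well above that of the host points to direct glycerol use. Give particular weight to triply labelled aspartate, since Listeria makes its own aspartate but can import alanine.
6. Compare the strains across independent infections. For a negative reference, include a mutant unable to catabolise glycerol, whose labelling should be more than tenfold below the wild type's.

If the isolate grew comparably and stays near background after correction, report that it incorporates less of the supplied glycerol into amino acids under these conditions. A real strain difference is plausible, although the spectra do not identify the step responsible.

Keep the claim to the conditions you used. Glucose withdrawal may increase reliance on glycerol, so these values do not measure its contribution in glucose-fed cells, and any unlabelled glycerol supplied by the host goes undetected.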